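Two days after pooled E. coli mutants are spread around a spot of sulfonamide, the cleared zone may be bare. Most antibiotics would have revealed any resistant colonies by then, but under this drug they grow so slowly that plates need about a week.

Hunters of sugar-binding proteins face something similar when they enrich protein-carrying phages through rounds of capture. Each round can gain little, possibly because binding is weak, so rare binders stay hidden after the customary three or four. Both searches stop on a timetable made for quicker performers.

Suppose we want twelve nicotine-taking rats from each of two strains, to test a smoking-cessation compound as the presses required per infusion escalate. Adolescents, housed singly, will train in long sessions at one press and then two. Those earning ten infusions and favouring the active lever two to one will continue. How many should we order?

The order depends on a failure rate measured once, early, and any such rate includes those who merely need longer. The rejected rats correspond to the bare zone and the undetected binders. Some take plenty of nicotine while pressing both levers, probably because cheap infusions demand no accuracy, and discriminate only later. Discarding them inflates the order, makes the slower strain look less able to acquire, and tests the compound on early discriminators alone.

Unlike a plate, a rat isn't known to come round by waiting alone. The evidence, which is thin, concerns rats moved on to higher ratios.

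So budget from a pilot that continues through escalation, with concurrent saline controls for each strain. Replace the ten infusions with the upper 95% confidence limit of their mean, over matching three-session windows. Advance every rat above that limit with a working catheter, whatever its lever preference, and count it as a late acquirer if it reaches two to one during escalation. Divide twelve by the fraction acquiring, early or late, and add for catheter losses and controls.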